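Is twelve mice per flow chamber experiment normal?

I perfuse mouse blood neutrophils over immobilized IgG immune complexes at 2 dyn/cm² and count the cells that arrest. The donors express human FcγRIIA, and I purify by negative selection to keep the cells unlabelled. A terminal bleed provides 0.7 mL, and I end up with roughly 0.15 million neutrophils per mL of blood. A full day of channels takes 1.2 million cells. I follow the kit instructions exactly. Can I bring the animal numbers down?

You probably can, by clearing platelets from the mice before you bleed them. Mouse neutrophils are often decorated with platelets, and those cells seem to end up in the kit's waste. Spinning off platelet-rich plasma leaves the attached ones behind, while mobilizing drugs give you a different population that suffers the same loss.

Start with an ethically approved pilot that includes isotype controls. A usual starting dose is 2 µg/g of depleting anti-GPIbα, given intravenously several hours to a day ahead. Your strain needs close monitoring, because some antiplatelet antibodies cause shock or thrombosis through human FcγRIIA. All depleted mice also need gentle handling to avoid bleeding.

Next, use CD41 to establish that more than 90% of platelets are gone. Take the terminal bleed into anticoagulant, write down the volume and count neutrophils before starting the kit. Afterward, work out purified cells per mL of blood and purified cells per starting neutrophil. The second number tells you whether losses really fell.

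Check CD41 on Ly6G-positive events going into and coming out of selection. Then compare the groups for purity, viability, CD62L, CD11b and adhesion. Keep the treatment if you recover more without activating the cells.

The number of donors is cells needed ÷ (yield × bleed volume). Yours is currently 1.2 ÷ (0.15 × 0.7), which rounds up to twelve. Doubling or tripling the yield would make it six or four. Such a gain is plausible but poorly established, so order animals using your own measurement. Don't deplete if aggregates turn out to be scarce, if they are your subject, or if these mice must also donate platelets.

Finally, healthy neutrophils without platelets may barely stick to immune complexes at your shear. Try a lower shear and a channel pre-perfused with platelets from separate, undepleted human FcγRIIA mice. Wild-type mouse platelets lack Fcγ receptors and will not substitute.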